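Tissue clearing is meant to reveal fluorescent cells deep inside a rice leaf. After brief fixation, however, it can extinguish some fluorescent proteins while sparing others, possibly because the fixative penetrates poorly. Labelled cells then look unlabelled.

Cell fractionation is meant to reveal which proteins sit on chromatin. Its washes dislodge the weakly attached regulator YAP1, which then seems unbound, although firmly attached histones stay put. Both preparations selectively lose what they were supposed to show.

**Exercise**

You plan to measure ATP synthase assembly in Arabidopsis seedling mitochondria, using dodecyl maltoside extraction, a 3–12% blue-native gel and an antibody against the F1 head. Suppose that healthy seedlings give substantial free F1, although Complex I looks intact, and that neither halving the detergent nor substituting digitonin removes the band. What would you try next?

**Solution**

When healthy material looks incomplete after processing, ask what the processing removed. Complex I, like the histones, may simply be tougher, while F1, like YAP1, may have been dislodged. You would then mistake fragments for intermediates and understate assembly.

Every attempt retained Coomassie G-250, which can release F1 from the membrane sector, Fo, and so is the leading suspect in these plants. Rather than fixing the sample more firmly, remove the dye. Run the same extract by high-resolution clear-native PAGE, with 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. If Coomassie is responsible, free F1 should dwindle. Use clear-native gels for the assembly measurements that follow.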